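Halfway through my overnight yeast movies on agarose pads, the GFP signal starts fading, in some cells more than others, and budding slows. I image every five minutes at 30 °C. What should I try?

My first suspect is phototoxicity, since bleaching alone wouldn't slow budding. Cut the light dose about fourfold, bin 2 × 2, drop z-stacks, and take GFP every 15 minutes while keeping brightfield at five.

In the same run, image a few distant fields only at the start and end. If those stay bright and keep budding, it was the light.

If they also fade, suspect oxygen or nutrient depletion, especially if crowded or central fields are worst. Running out of glucose acidifies some cells much more than others, which can dim GFP unevenly without any change in expression. Seed five to ten times fewer cells on a thicker pad made with fresh medium, and leave an air space beside it. A shrinking pad or drifting focus points to drying, so humidify the chamber.

If colonies still outgrow the pad overnight, switch to a perfused microfluidic chamber.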